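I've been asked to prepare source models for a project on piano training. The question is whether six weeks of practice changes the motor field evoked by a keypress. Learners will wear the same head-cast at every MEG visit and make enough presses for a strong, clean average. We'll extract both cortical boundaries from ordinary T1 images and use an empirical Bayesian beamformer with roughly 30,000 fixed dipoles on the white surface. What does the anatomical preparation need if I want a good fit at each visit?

The standard route is to take normals from the reduced white mesh and refine them by patch averaging or going back to full resolution, but that refinement buys almost no fit. With motor responses recorded and inverted as ours will be, nearly everyone's fit improves with link vectors, which run from each white vertex to its pial counterpart. My hunch is that columns often lean relative to the boundary and the links catch some of that lean.

What I really need, then, is to protect the correspondence between the surfaces. I'll start from matching dense meshes, remove pial vertices until about 30,000 are left, and apply that selection and triangulation to the white mesh. Running the decimator on each separately would scramble the partners.

The sources belong at the white positions. For each position w with pial partner p, I'll calculate (p − w)/‖p − w‖ and use it as the orientation. I'll build one such model per learner and recompute every visit's lead fields from it.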